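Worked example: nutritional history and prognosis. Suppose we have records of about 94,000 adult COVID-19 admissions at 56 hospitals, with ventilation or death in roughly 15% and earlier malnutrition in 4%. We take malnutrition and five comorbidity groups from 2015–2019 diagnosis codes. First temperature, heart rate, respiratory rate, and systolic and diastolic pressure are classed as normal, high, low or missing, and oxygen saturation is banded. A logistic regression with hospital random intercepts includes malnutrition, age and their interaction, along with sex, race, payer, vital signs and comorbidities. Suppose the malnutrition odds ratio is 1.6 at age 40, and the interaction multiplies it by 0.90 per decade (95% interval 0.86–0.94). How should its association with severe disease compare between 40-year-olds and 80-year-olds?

The interaction tells us how the malnutrition odds ratio changes with age. Going from 40 to 80 covers four decades, so we multiply by 0.90 four times, giving about 0.66. The odds ratio at 80 is therefore 1.6 × 0.66, or about 1.05.

Before trusting this, we might ask whether the predictors overlap too much to be separated. Age, comorbidity and malnutrition travel together, as do systolic and diastolic pressure. To matter, that overlap would have to leave little independent information about malnutrition at different ages. Here we have roughly 3,800 patients with earlier malnutrition and 14,000 severe outcomes overall, for a model with perhaps a few dozen coefficients. Correlation among the vital signs mainly blurs their own coefficients. Most decisively, any variance inflation is already included in the reported interval, and 0.86–0.94 is narrow. Collinearity does not threaten this comparison.

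We can carry that interval across the four decades by raising each limit to the fourth power, which gives about 0.55 to 0.78. Even the upper limit implies a clearly smaller odds ratio in the older patients. This interval describes the ratio of the two odds ratios. An interval for the 1.05 itself would also require the variance of the malnutrition coefficient and its covariance with the interaction.

Each odds ratio compares patients of the same age with and without a malnutrition history, holding the other predictors and hospital constant. An 80-year-old can thus have a high risk of severe disease even though that history adds little to the prediction.

The adjusted association is substantially stronger in younger adults. Earlier malnutrition goes with about 60% higher odds of ventilation or death at age 40, but only about 5% higher odds at age 80.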